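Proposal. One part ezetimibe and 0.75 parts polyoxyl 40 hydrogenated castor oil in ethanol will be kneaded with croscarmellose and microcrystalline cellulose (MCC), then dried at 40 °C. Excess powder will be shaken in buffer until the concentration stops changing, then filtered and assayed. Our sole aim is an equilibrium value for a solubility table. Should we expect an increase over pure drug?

Review. A flow aid goes through drying with the drug here, and such processing can change how fast a solid releases its contents. MCC can slow ezetimibe this way, although laboratories' findings are mixed. Anyone seeking rapid release should compare adding it before and after drying with a dry blend.

To mislead you, however, a delay would have to affect the reading, and you will wait for the plateau. Fast and slow preparations of this composition reach much the same equilibrium solubility. Expect an increase, plausibly around tenfold, depending on the medium and surfactant level. Knead and dry everything together as proposed, and report the plateau concentration.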